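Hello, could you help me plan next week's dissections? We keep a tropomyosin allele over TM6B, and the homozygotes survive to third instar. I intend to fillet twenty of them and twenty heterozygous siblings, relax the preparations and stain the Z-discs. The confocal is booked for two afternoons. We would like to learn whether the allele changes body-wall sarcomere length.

Compare fibres of similar length, because bigger third instars have longer sarcomeres and raw means can mistake growth for genotype.

1. Use controls without TM6B, whose Tubby marker shortens sarcomeres.
2. Pin uniformly and measure only VL3, including its length between attachments.
3. Spend the first afternoon plotting sarcomere length against fibre length, as not every lab sees the same relationship.
4. Then fix a window both genotypes occupy, perhaps 400–500 µm, and compare per-larva means within it.
5. Film crawling, since reduced contraction can lengthen sarcomeres indirectly.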